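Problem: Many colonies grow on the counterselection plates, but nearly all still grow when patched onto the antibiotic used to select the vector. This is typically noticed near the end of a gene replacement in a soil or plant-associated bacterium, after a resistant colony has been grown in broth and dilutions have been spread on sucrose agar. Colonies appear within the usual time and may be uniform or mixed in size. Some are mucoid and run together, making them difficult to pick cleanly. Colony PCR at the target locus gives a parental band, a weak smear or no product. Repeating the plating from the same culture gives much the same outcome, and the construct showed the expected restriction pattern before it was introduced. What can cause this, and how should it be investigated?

The likeliest cause is that sacB has been inactivated, letting cells survive sucrose with the vector still integrated. A mutation arising early can dominate a culture, so replating that culture repeats the result. The quickest test is to spot dilutions of six independent, purified integrants and the parent on plain, sucrose and antibiotic agar. A good integrant usually shows at least a hundredfold drop on sucrose.

1. If only some integrants are sucrose sensitive, the others probably carry sacB mutations. Restart from two or three sensitive ones in separate cultures, grow them overnight without antibiotic, and plate several dilutions.

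2. If all show weak killing, suspect the selection conditions. Use fresh plates with 10% filter-sterilized sucrose, omit NaCl if the organism tolerates it, and incubate at 25 to 30°C. Sucrose also encourages polysaccharide production, so slime can carry resistant cells into your picks. Plate more thinly, try defined medium, and restreak before patching.

3. If none responds under any conditions, the plasmid may carry defective sacB, since a digest misses small mutations. Check that it makes E. coli sucrose sensitive, or sequence it. If it is intact, sacB may work poorly in your host.

4. If the parent grows on the antibiotic, or the supposed integrants lack vector by PCR, you have intrinsic resistance, spontaneous mutants or contaminants. Check their identity, titrate the antibiotic and repeat the first selection, changing markers if necessary.

The PCR results say little so far, because polysaccharide inhibits the reaction and an integrated vector may be too long to amplify across. Use washed cells or purified DNA with a parental control. Confirm integration with one vector primer and one outside the flank, then screen only antibiotic-sensitive colonies with two outside primers.

If a few percent are sensitive, patching 200 colonies may finish the job. Otherwise, move to another counterselection, such as I-SceI cleavage or mutant pheS with chlorophenylalanine.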